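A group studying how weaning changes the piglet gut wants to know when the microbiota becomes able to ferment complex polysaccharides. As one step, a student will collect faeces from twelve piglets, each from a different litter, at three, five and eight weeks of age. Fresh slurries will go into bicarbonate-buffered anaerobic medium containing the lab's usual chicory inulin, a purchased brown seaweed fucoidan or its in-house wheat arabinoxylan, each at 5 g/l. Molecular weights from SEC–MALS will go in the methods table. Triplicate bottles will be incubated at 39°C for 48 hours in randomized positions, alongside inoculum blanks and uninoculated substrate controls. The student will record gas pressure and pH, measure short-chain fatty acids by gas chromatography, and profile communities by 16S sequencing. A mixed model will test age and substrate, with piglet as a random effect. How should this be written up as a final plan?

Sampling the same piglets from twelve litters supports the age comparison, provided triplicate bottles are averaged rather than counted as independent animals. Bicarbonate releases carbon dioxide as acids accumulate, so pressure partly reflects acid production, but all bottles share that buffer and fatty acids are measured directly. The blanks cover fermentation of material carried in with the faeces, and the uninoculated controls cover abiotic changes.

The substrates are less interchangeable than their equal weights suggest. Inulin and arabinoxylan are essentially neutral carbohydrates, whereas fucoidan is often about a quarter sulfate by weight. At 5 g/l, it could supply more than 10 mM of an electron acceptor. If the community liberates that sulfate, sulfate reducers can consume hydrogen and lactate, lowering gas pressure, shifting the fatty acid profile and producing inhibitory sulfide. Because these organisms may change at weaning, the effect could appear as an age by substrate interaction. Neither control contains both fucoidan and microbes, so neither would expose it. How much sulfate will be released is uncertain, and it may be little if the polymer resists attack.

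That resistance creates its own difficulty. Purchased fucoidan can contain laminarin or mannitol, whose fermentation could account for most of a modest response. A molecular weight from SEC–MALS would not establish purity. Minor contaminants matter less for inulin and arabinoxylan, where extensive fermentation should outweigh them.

Both concerns assume that the powder is mainly fucoidan, so the student should ask what supports that, and find out while it can still be replaced. These piglets will be three weeks old only once. Limited experimental evidence, rather than deduction, indicates that some commercial lots contain little fucose or sulfate and consist largely of mannitol or glucose-based material, despite a plausible size by light scattering. Such a lot could make the microbiota appear competent at every age.

The final plan should open with a composition check, completed before any faeces are collected. A 10 mg portion should be hydrolysed in 2 M trifluoroacetic acid at 120°C for two hours and analysed for fucose, glucose and mannitol, with sulfur measured on the original powder. Only a lot rich in fucose and sulfate should be used. Sampling, incubations and the mixed model can then proceed as proposed, with sulfide assayed in the fucoidan bottles and blanks to show whether sulfate respiration affects the yields.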